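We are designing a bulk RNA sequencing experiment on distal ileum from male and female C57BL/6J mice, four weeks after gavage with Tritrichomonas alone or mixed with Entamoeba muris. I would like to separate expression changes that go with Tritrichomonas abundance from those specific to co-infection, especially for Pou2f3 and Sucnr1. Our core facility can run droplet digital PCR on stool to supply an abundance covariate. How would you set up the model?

A quick fit with that covariate would label the lower tuft transcripts as independent of Tritrichomonas abundance, without having adjusted for the abundance that matters. Co-infected mice carry fewer copies in the cecum, yet their stool copies are not lower. The transcripts follow cecal burden, and counting stool DNA in droplets still measures stool.

Send the core DNA from weighed cecal contents and stool from every sequenced mouse, and request Tritrichomonas 18S copies per gram. Plot normalized Pou2f3 and Sucnr1 against each measure. Expect the cecal value to predict around half of their variation or more. Cecal succinate tracks burden too weakly to serve, and ileal contents amplify unreliably.

As a first try, fit expression against log cecal copies, group and sex. I suspect the drop in burden does most of the work, with room for reduced ileal succinate delivery or partial tuft cell suppression. A shared line would agree with that hunch. Flag a tuft gene for an additional co-infection effect only if the groups still separate at comparable cecal burdens.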